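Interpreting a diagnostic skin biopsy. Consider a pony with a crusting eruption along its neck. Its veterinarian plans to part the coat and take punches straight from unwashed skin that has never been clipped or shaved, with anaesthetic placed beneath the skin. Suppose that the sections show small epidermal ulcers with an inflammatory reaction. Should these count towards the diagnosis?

They should. Ulcers in equine sections need a different reading when the skin has been shaved and scrubbed with antiseptic, because that combination produces microscopic ulcerative inflammation even in healthy, uninjected horses. Injection experiments therefore require controls that have had the same preparation.

This pony's samples come from skin exposed to neither razor nor scrub, so surface preparation cannot explain the findings, and no prepared control patch is needed. Describe the ulcers as real lesions, and use them alongside the dermal pattern and clinical history to build the differential diagnosis.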